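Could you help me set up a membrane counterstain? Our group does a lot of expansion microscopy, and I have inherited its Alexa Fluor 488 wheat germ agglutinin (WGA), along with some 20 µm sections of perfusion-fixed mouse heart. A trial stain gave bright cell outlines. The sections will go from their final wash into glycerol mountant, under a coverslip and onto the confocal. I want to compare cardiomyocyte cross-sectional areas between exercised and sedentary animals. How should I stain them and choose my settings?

Your fluorescent WGA is the right reagent. WGA becomes troublesome when it must be anchored into an expansion gel with Acryloyl-X. That reagent reacts with amines, and WGA has few lysines, so much of the stain can be lost after digestion. Your sections go straight into mountant, with no gel, digestion or swelling. The lectin stays on the sugars it bound, and you can proceed normally.

1. Choose sections from matching regions of the ventricle, and rinse them in PBS.
2. Apply fluorescent WGA in the dark. About 5–10 µg/mL for an hour at room temperature is a reasonable starting point, or you can keep the conditions of your successful trial. Stain both groups together.
3. Leave one section unstained to show the autofluorescence, which can be substantial in heart.
4. Wash three times in PBS, mount, and seal the coverslip without squashing the tissue.
5. Set laser power and gain on a mounted, stained section so that borders are clear and unsaturated. Its brightness is a fair guide to the rest, with no correction for dilution or retention.
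6. Take a short z-stack to confirm that the outlines are continuous at your imaging depth. Lengthen the incubation if they fade toward the middle.
7. Image fields where the fibers are cut transversely, because oblique cuts inflate area. Keep the settings constant.
8. Outline the cells blind to group, convert pixels to square micrometers with the microscope's calibration, and summarize by animal before comparing groups.

Should you later expand spare sections, plan on biotinylated WGA, acrylamide-modified streptavidin before gelation, and a biotin-coupled dye after digestion. Experience with WGA in gels is mixed across labs, so you would need to check that route beside a directly labeled section. The present measurement needs none of those reagents.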